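Denaturing purification is meant to recover clean protein, and seems harmless for a fragment with no obvious fold. However, a fragment with two binding motifs can emerge with the weaker one barely engaging, possibly because structure that aligned them is lost. Convenient preparation can cost an interaction its support.

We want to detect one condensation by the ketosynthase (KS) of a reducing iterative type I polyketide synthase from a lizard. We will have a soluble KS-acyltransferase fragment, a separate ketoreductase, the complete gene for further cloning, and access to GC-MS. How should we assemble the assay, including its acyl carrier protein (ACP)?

Dividing this enzyme also removes built-in positioning, which may weaken a real contact:

- The ACP's tether corresponds to the aligning structure.
- ACP loading corresponds to the stronger motif's surviving grip.
- Docking with the KS corresponds to the vulnerable motif.

An excised ACP could therefore load normally while making an active KS appear inert. This happens with one bird enzyme, for unproven reasons, and is only a suspicion here.

Gentler purification cannot replace a tether, so test naturally free-standing *E. coli* holo-ACP beside the lizard carrier from the outset. It can work when adjusting boundaries does not. Use 100 µM holo-carrier and 5 µM of each enzyme, verify loading and KS priming, and look for base-released 3-hydroxybutyrate. Should both carriers fail, doubt the KS fragment too and try the whole synthase.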